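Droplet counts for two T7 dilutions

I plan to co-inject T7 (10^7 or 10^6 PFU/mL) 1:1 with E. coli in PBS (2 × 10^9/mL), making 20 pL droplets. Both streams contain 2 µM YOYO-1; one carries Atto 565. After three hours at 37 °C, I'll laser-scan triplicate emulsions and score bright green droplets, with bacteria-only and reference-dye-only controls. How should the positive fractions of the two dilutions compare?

The higher concentration should give nearly ten times as many positives, roughly 9.5% against 1.0%, if each plaque-forming phage lights up its droplet.

Each droplet receives 10 pL of phage suspension, so the mean occupancies are 0.1 and 0.01 PFU. The Poisson fraction containing at least one is 1 − exp(−mean), which gives a ratio of about 9.6. It falls just short of ten because a few droplets at the higher concentration receive two phages. With about 20 bacteria per droplet, virtually every phage has a host.

YOYO-1 can stain phage DNA too, but could that alone make a droplet bright? An occupied droplet usually starts with one 40 kb genome, which is less than 1% of the DNA in a single 4.6 Mb E. coli chromosome. That is far too little to rival the signal from lysed cells, and stained progeny only add brightness where infection has already succeeded. Set the threshold from the bacteria-only control, subtract its positive fraction, and the counts should track the tenfold dilution.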